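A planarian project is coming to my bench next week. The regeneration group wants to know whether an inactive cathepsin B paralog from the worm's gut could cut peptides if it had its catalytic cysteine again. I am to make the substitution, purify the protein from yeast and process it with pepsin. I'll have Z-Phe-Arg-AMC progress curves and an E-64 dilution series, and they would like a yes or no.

The thing I most need is a second purification, of the unchanged parent. I can't rest the answer on E-64, because the fluke paralog TrCB1.6 regains real activity with its cysteine restored yet partly resists that inhibitor. The planarian protein may or may not do likewise.

Both proteins will get identical processing, beside a pepsin-only mock. Since restored TrCB1.6 is also unstable, I'll sample within the first few minutes and retest after standing. If the rate falls, immediate assay is my first thing to try.

The dilution series answers a separate question, and its vehicle wells must sit through the same 15-minute preincubation. For any surviving activity, I'll keep E-64 present and treat both preparations with iodoacetamide in excess over DTT or, separately, with serine, metallo and aspartic protease inhibitors verified to spare cathepsin B. I'll repurify if that mix inhibits, neither treatment does, or the parent is active.

Otherwise, cleavage by the mutant with parent and mock at background gets the group a yes.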